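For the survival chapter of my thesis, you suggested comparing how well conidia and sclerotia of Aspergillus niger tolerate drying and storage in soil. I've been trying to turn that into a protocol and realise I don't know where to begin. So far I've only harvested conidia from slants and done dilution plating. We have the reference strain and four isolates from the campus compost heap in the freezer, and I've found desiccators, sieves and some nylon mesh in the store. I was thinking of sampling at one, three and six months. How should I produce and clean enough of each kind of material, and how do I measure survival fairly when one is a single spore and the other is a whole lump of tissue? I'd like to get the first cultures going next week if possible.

Start by getting your five strains to make sclerotia. The reference strain will probably make none on ordinary media, but the detergent Triton X-100 induces them in many A. niger strains. Next week, spread 25 to 100 conidia of each onto triplicate plates of malt extract agar with and without 1% (v/v) Triton. Incubate unsealed in darkness at 30°C and inspect colony margins on days 6 and 14.

For reluctant strains, try 0.05 to 0.5% Triton, or three-point inoculate Czapek yeast autolysate agar (CYA), CYA with a few autoclaved raisins, and oatmeal agar. Keep those dark at 25°C and check weekly for four weeks. Freezing the conidia for three weeks beforehand can help. If none produces, request a known producer, and confirm your compost isolates by calmodulin sequencing, since black aspergilli look alike.

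Scale up the best one or two according to yield per plate. Four sampling times including zero, two moisture treatments and four replicates of 25 need 800 sclerotia per strain, so aim for 1,000. In a biosafety cabinet, flood plates with 0.05% Tween 80, brush the sclerotia onto a sieve of about 250 µm and rinse thoroughly. Collect conidia from the same plates, filter through Miracloth, wash twice and count.

Use a separate tube for each replicate and date, holding 5 g of sieved, twice-autoclaved soil, because native moulds would swamp your counts. Add either a million conidia per gram or 25 sclerotia in a nylon bag. Conidia would escape the mesh. Store at 25°C, half open over silica gel and half kept at about 50% of water-holding capacity, topped up by weight. Add a one-week sample if you have material, to catch early drying losses.

For fairness, express both as the percentage of propagules still able to form a colony, relative to their own time-zero recovery. Dilution plate the conidial soil. Treat sclerotia with 1% sodium hypochlorite for one to two minutes, rinse, plate individually and score for a week. Check on fresh material that this spares sclerotia while killing conidia, as stray spores would make dead ones look alive.

In your chapter, note that a sclerotium passes if only a few cells survive, and that regrowth in moist soil can inflate conidial counts. Growth on Triton might affect hardiness, so state how you produced the material and compare it with a detergent-free batch if you can get one.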